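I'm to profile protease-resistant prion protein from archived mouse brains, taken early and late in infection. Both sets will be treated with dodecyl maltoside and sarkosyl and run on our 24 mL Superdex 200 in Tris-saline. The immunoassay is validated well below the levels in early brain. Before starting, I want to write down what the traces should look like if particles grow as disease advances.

Weak early signal would be the natural concern, but the assay's range covers it. What bothers me is that the only detergent on the column will be what I inject. Particles prone to sticking can wait on the matrix for that pulse, and so take on its apparent size. Both my stages could therefore peak at about 13–16 mL, and I'd conclude that nothing grows.

Prions can indeed appear just after BSA while being much larger, apparently because micelles release them. Late-disease particles are mostly multimers of hundreds of kilodaltons to megadaltons, while small oligomers can predominate early, as after in vitro amplification. Labs differ over both the elution and the minimum size, so I have to check our own material. Scattering won't arbitrate, since it may mostly register micelles.

I'll label fractions by volume and rerun with both detergents in the buffer. A move to about 9–13 mL would suggest adsorption, and I mustn't assume reassembly. For each stage, I'll put load and peak on sucrose velocity gradients, with and without detergent, beside monomer and standards. Any claim of growth will rest on those gradients.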